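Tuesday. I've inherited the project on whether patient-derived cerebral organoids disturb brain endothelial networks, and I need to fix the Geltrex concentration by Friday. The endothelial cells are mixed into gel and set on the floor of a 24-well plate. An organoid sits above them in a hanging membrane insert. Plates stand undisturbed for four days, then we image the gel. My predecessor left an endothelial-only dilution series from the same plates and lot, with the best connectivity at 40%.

My first question is whether that series represents the job this gel will do. It wouldn't if I were wrapping organoids in free-floating droplets and shaking them for weeks. There the gel is a short-lived vehicle, and the cells build their network on the tissue as it wears away. I'd start at 80% in that case, however poor it looked alone, since droplets at 60% already break easily.

But my organoid is in an insert. The endothelial cells stay down on the well floor and receive only what diffuses to them. Nothing has to be delivered to a tissue surface, and nobody collects or shakes the gel. I'm scoring networks in the same place and format as the dilution series, so I can take its answer at face value. A denser gel would just suppress the branching I want to measure.

I'll use 40% with the existing cell density and gel volume. Each plate gets patient organoids, control organoids and empty inserts, all in the same medium. I'll score junctions and free ends on day four with the labels hidden, and treat each differentiation as a replicate.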